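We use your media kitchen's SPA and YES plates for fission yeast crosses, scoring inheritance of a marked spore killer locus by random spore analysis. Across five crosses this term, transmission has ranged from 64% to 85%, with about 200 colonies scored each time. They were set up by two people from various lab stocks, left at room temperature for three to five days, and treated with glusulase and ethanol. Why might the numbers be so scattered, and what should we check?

My best bet is that the stocks differ, with variable spore purity next. Sampling 200 colonies gives about ±6 percentage points at 95% confidence, so chance alone is unlikely to explain your spread.

Stocks can carry different suppressors or killer alleles, even under the same name. Sort the five results by parent stock, operator and plate batch, then restreak one verified pair from the freezer.

Parental cells that survive digestion can skew the count either way, especially after poor mating. Check each prep microscopically for vegetative cells and intact asci, and put unmated parents through the same treatment, which should leave no colonies. Score an unlinked marker too, expecting 50:50. If parents survive, use fresh glusulase and digest longer, then keep the ethanol step fixed, for example 30% for 10 minutes.

Variable temperature and timing affect sporulation, so use three days at 25°C and confirm abundant asci. Germinate on YES, wait for small colonies, then replica plate with both parents as controls. Our plates are a less likely cause, but send us the batch numbers if the results track with them.

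The quickest overall test is for both people to cross the same pair in triplicate on one plate batch, scoring 400 colonies each, alongside the pairs that gave 64% and 85%. If those pairs still differ, it's genetic. In that case, if your killer is a wtf gene, sequence it and its closest paralogs, especially antidote-only ones, from unique flanks in both pairs. Gene conversion during an ordinary cross can turn a paralog into a matching antidote, so check whether any changed allele segregates with weak drive. If scatter persists within a pair, dissect 40 tetrads to bypass the spore prep.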